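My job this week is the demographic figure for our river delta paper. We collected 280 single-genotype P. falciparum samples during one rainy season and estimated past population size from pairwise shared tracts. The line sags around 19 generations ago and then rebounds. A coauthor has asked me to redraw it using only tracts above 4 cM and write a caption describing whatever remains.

A quick redraw would worsen the older estimates and make any surviving sag look confirmed. Immediate relatives' tracts, younger than 1.5 generations, mostly exceed 4 cM and can partly cause this IBDNe feature.

I will retain 2 cM and thin related pairs at several levels, down to a quarter of the genome shared. This only approximates removal by age, remains unvalidated, and can overstate recent size. Reports from other labs are mixed, so I must compare both removals in bottleneck-free simulations. My caption will claim no rebound without independent evidence.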